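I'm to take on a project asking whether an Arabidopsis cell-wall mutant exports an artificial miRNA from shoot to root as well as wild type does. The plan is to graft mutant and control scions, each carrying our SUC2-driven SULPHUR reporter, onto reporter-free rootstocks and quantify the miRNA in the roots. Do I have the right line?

SUC2 would worry me if I were judging movement between leaf cells by eye, since *pmr5* and *pmr6* keep clear, reduced halos despite a real defect there. That job calls for the epidermal ATML1 promoter.

My measurement, though, is arrival in the root across a graft. SUC2-driven artificial miRNA enters the phloem and crosses graft unions, whereas the ATML1-driven version doesn't detectably cross. Switching would leave me nothing to measure. I'll keep the SUC2 line and sow the seedlings for grafting.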